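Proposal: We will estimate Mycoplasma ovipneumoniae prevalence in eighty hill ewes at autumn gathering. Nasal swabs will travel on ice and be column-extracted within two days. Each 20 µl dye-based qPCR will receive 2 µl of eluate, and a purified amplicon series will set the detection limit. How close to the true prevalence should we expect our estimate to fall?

Review: The detection limit is established in a cleaner liquid than the samples will provide. Anything that survives preparation and slows the enzyme then lowers sample signals while leaving the calibration intact. Oxidised glutathione in blood reads low against unextracted standards in this way, probably because extraction solvent lingers and inhibits the assay enzyme.

In your design, the passengers come from the nose and the vulnerable enzyme is the polymerase. Expect an underestimate, potentially large enough to make a common infection look rare.

Columns can leave nasal extracts so inhibitory that tenfold dilution multiplies the positives severalfold. Please budget for neat and 1:10 wells for every ewe, scoring either as positive when its melt peak is correct. Because most carriers can escape even diluted nasal testing, I also recommend switching to nasopharyngeal swabs. They collect more target and less background DNA, and inhibit less. If you retain nasal swabs, describe the outcome as detectable shedding.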